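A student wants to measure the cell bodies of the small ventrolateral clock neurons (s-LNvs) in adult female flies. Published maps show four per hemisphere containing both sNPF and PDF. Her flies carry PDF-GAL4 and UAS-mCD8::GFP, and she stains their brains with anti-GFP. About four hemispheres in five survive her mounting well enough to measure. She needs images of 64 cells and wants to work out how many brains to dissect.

A cell enters her data only if it exists, is detectably labeled, and lies in a countable hemisphere. Let m be the mapped cells per hemisphere and p the probability of labeling. Positives per hemisphere then average r = mp. Since n brains supply 2n hemispheres, of which a fraction f are countable, the expected yield is k = 2nrf. Rearranging gives n = k/(2rf).

Taking r straight from a peptide map assumes that p is near one. That fails when a driver reproduces only part of a gene's regulation. For example, sNPF-GAL4 can label about zero s-LNvs per hemisphere in females and under 0.5 in males, even with antibody-stained 40xUAS-mCD8::GFP. Such a line needs pilot counts to establish r.

Her driver, however, is PDF-GAL4, which reliably labels these four cells. Their sNPF content has no bearing on whether they show GFP, so the usual calculation holds. With r = 4 and f = 0.8, she needs 64/(2 × 4 × 0.8) brains. She should go ahead and dissect about ten.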